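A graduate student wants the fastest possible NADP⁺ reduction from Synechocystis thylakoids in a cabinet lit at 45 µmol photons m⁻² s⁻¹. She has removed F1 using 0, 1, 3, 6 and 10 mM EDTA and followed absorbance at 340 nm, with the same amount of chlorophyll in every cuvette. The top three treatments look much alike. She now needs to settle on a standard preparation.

In limiting light, rate is approximately proportional to L × U, where L is light captured and U is how freely electrons flow against the proton gradient. EDTA raises U by removing F1, but lowers L by removing phycobilisomes. If U doubles while L falls by a third, the product rises by only a third. Opposing changes can therefore flatten the curve before uncoupling is complete. Matching chlorophyll cannot fix L, since phycobilisomes contain none. It follows that she should strip thoroughly and then restore L with purified antennae.

1. Prepare phycobilisomes in 0.8 M potassium phosphate, pH 7.0, at 20 °C. Give lysate 30 minutes in 2% Triton X-100, clarify, and spin through 0.25–2 M sucrose steps (150,000 × g, 16 hours). Keep the blue 0.75–1.0 M band.

2. Calculate phycocyanin as (A615 − 0.474 × A652)/5.34 and allophycocyanin as (A652 − 0.208 × A615)/5.09, both in mg/mL.

3. Hold membranes (20 µg chlorophyll/mL) for an hour at 4 °C in 10 mM EDTA, 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate. Sonicate on ice for six 30-second bursts at 50% duty.

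4. Wash twice (150,000 × g, one hour), substituting 10 mM MgCl₂ for EDTA from now on.

5. Reconstitute stripped and unstripped membranes alike, using 5 µg chlorophyll and phycobilisomes containing about 18 µg phycocyanin and 9 µg allophycocyanin per milliliter. Pellet after 20 dark minutes at room temperature.

6. Follow A340 at 30 °C against a dark control, using 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. Raise the antenna dose until the rate stops responding.

With L restored, expect about twice the coupled rate. Accept an EDTA dose that approaches reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP, and immunoblot for F1 and phycobiliproteins to verify both factors. Support is limited to one strain and light level, so try lower doses with reconstitution too.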